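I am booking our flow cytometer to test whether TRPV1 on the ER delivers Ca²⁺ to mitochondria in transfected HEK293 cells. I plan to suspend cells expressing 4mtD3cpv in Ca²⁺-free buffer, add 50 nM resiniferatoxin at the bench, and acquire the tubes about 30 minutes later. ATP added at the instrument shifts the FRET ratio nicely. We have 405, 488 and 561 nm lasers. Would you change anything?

What stands out is that your control releases Ca²⁺ abruptly, while your test channel probably lets it seep out against continuing reuptake. The resulting matrix increase can be too slight for 4mtD3cpv, so your ATP shift offers little reassurance. The main change is to express mito-R-GECO1 and excite it at 561 nm. You lose ratiometric correction but gain sensitivity close to resting Ca²⁺.

Next, dose at the cytometer. Half an hour of exposure can turn the initial increase into a decrease, inviting the opposite interpretation. Acquire a baseline from each tube in Ca²⁺-free buffer with 1 mM EGTA, add agonist, and keep acquiring for several minutes. Extend your concentrations to 10 µM, since nanomolar doses may not suffice for the ER channel. Add 1 µM ionomycin last.

Gate on live, expressing cells, subtract autofluorescence, and express each time bin's median as a fractional change from baseline, alongside vehicle tubes. This advice extrapolates from limited microscopy evidence, so confirm store release independently, check that matrix alkalinization is not causing the brightening, and test TRPV1 dependence by knockdown.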